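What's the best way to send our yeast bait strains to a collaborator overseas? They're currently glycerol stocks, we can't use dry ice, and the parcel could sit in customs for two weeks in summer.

Send them dried on sterile filter paper, which usually survives several weeks at ambient temperature and can't leak.

- Streak each stock on medium that selects for the bait, such as SD -Trp, and grow for two to three days at 30 °C.
- Suspend a generous loopful from several colonies in about 100 µl of sterile water or skimmed milk, and spot 20 µl onto each autoclaved filter square.
- Dry in a sterile hood, wrap individually in sterile foil, and seal in a bag with silica gel.
- Pack duplicates in an insulated box, since prolonged heat is the main risk. Cold packs won't last long enough to help.
- Ask your collaborator to lay each filter on YPDA, wet it, streak out the cells, and restreak on selective medium once grown. They should recheck autoactivation before use.

Agar slants in screw-cap tubes are a good alternative and revive faster, though they are better suited to cooler or shorter journeys. Either way, include about 1 µg of each bait plasmid dried on paper, plus the untransformed strain, so they can remake anything that dies.

Courier the parcel early in the week, declared as non-pathogenic, genetically modified Saccharomyces cerevisiae. Have the recipient confirm import permits first, and ask your shipping office about GMO labelling.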